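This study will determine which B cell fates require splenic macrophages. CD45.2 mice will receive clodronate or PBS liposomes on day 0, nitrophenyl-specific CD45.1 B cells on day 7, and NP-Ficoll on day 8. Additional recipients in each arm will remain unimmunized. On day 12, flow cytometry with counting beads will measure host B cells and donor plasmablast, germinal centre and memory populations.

The conventional endpoint, donor cells per spleen, can mistake general B cell loss for failed priming, because clodronate may leave the whole pool severely reduced at harvest. We will therefore report total B cells separately. If they fall, our primary endpoint will be 100 × donor subset events ÷ total B cell events within each spleen.

Because supporting data are limited and other groups' findings conflict, we will verify that unimmunized arms have comparable donor frequencies. Should their donor counts be comparable despite host loss, we will retain counts, since normalization would overstate the treated response.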